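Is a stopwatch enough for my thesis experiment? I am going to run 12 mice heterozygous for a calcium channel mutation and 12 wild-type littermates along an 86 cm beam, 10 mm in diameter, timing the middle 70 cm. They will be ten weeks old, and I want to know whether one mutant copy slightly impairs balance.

Add a camera. A stopwatch misses the deficit in at least one mildly impaired line, whose mice often crawl across about as quickly as others walk.

Use 12, 8 and 6 mm beams as well. Without knowing genotype, call each attempt a walk, crawl or failure, and note time and slips. Other labs find that some crawling lines are slower too, so compare your times by style and genotype at each diameter. If heterozygotes keep up but crawl or fall more, build your analysis around each mouse's proportion of attempts walked.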